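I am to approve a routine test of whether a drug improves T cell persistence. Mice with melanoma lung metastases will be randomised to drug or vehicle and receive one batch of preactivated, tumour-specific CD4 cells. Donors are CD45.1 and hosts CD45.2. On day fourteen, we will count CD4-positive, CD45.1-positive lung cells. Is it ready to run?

Uneven starting tumour burden is the usual objection, but randomisation addresses that. What bothers me is equating survival with passing a fixed test, because unusual survivors then register as gone. In ultrasound vessel mapping, keeping only the brightest bubble signals can erase a faint layer of vessels, probably because noise displaces them.

My invisible layer would be CD4-negative donors, which are abundant in this model. Omitting them understates numbers and cytotoxicity and inflates cytokine co-production. If the drug shifts their share, I could mistake that for altered persistence.

I'll approve it once the template defines donors as live CD45.1-positive singlets and splits by CD4 afterwards. I'll add tumour-bearing mice given no cells to set the boundary. Total donors will be the endpoint, with the CD4-negative fraction measured in unstimulated samples from each arm.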